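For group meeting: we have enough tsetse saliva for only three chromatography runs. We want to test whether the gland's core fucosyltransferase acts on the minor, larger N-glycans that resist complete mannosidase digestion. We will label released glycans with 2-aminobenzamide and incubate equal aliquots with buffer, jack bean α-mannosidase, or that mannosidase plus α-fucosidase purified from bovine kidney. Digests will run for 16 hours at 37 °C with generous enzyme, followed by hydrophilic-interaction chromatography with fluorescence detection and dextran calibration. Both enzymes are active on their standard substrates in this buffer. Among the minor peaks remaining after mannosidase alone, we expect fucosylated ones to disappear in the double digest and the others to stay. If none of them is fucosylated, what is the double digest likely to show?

For disappearance to mean fucose, adding the fucosidase must do nothing to these glycans except remove fucose. I know that both enzymes work on their standard substrates in this buffer. That establishes the advertised activities, but the absence of other activities rests only on the labels.

Why would a larger glycan resist mannosidase if it has no fucose? Incomplete digestion seems unlikely with generous enzyme for 16 hours, and should be similar in both digests anyway. More probably an arm is capped, and in an insect the obvious cap is terminal GlcNAc. My peaks of interest may therefore survive only as long as that one residue stays on.

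Could anything in the third tube remove it? The fucosidase is purified from kidney, which is rich in lysosomal glycosidases, including β-N-acetylhexosaminidase with a similar acidic optimum. I have no measurement of contamination in this lot, but a large dose overnight gives even a trace time to act. Once the GlcNAc is removed, the mannosidase in the same tube can trim the exposed arm, taking the glycan down to Man1GlcNAc2. The original peak would vanish without ever having carried fucose.

Would my controls reveal this? Neither the buffer nor the mannosidase-only aliquot contains the kidney preparation, so they would not. Dextran calibration could help, because simple loss of core fucose gives a small shift, around half a glucose unit, whereas uncapping and trimming gives a much larger one. But with contamination, fucosylated and unfucosylated glycans would end up as the same product, buried in the large Man1GlcNAc2 peak from the major glycans. I might recognise the problem, yet have no answer and no saliva left.

So even if none is fucosylated, I cannot count on an unchanged trace. Unless this lot is very clean, I expect GlcNAc-capped peaks to shrink or disappear, mimicking a positive result.

Before using any saliva, I will run both digests on a labelled, unfucosylated, GlcNAc-terminated standard at the planned dose and duration, and proceed only with a fucosidase that leaves it intact, switching to a recombinant one if necessary. In the saliva runs, I will call a peak fucosylated only if its loss is matched by a product at the position expected after fucose removal.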